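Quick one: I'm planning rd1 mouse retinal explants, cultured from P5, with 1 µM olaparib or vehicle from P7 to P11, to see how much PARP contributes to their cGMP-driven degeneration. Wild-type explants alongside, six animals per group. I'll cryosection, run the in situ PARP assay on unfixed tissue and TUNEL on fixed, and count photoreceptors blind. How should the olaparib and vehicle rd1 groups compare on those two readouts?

In rd1 rods, loss of PDE6 function raises cGMP, opens cyclic nucleotide-gated channels and drives a largely non-apoptotic death involving PARP overactivation. Degeneration is rising by P11, so treatment from P7 covers its onset. Olaparib at 1 µM is well above its nanomolar potency and should readily penetrate a thin explant.

TUNEL was developed around apoptotic cells, which raises the question of whether it suits this tissue. What it actually requires is abundant free DNA ends, and dying rd1 photoreceptors generate these without caspase-driven apoptosis. Olaparib can itself cause DNA breaks by trapping PARP, but that toxicity depends mainly on replication. Photoreceptors are postmitotic and retinal proliferation is nearly over by P7, so added damage is unlikely to offset the rescue. Developmental death contributes some background, mostly in the inner retina, which is handled by counting the outer nuclear layer and comparing with wild type.

The PARP assay relies on active enzyme incorporating labelled NAD, a property that unfixed cryosections retain. Because olaparib binds reversibly, some may wash out during incubation, making the assay understate inhibition in culture. Abolishing the difference would require both extensive washout and an unchanged number of cells reaching the hyperactivated state. That is unlikely after four days of blocking an enzyme that helps drive the deterioration.

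Olaparib-treated rd1 explants should therefore show fewer PARP-positive and fewer TUNEL-positive photoreceptors than vehicle-treated rd1 explants, with wild type low on both. The TUNEL reduction should be partial, because the cGMP defect and other routes such as calpain activation remain. Its size, relative to the rd1 excess over wild type, estimates the PARP-dependent share of cell death at P11, although one time point cannot distinguish delay from lasting rescue.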